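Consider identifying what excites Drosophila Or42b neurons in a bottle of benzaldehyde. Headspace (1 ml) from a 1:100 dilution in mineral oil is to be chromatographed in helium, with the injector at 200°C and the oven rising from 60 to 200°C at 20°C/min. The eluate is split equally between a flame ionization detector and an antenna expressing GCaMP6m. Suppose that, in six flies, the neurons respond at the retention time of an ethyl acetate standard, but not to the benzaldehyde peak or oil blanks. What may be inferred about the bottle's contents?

Gas chromatography represents a sample faithfully only if its volatiles survive the injector and column. Benzaldehyde oxidises in air, but that mainly gives benzoic acid, which would elute much later. Brief heating to 200°C in helium offers no plausible route to ethyl acetate, and both compounds chromatograph well. The silent oil blanks also argue against the diluent or apparatus as the source.

Retention time is less decisive about identity. Ethyl acetate elutes early with a 60°C start, where another small volatile could overlap it. However, Or42b is exceptionally sensitive to ethyl acetate, and it is a common solvent, so the timing and the biology agree. Even an absent flame ionization peak would not contradict this, since the neurons can be the more sensitive detector.

You can infer that the bottle contains a volatile impurity, very probably ethyl acetate, that excites Or42b neurons, while benzaldehyde itself does not detectably do so at the delivered dose. Mass spectrometry or a second column of different polarity would confirm the identity. The amount may be tiny, because headspace sampling strongly favours the more volatile ester, so quantifying it would require standard additions to the same benzaldehyde and oil mixture.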